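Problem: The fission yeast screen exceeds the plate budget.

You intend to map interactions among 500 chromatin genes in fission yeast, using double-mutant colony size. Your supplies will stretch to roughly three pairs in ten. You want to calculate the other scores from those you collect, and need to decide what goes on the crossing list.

Likely difficulty: Randomly scattered pairs are sensible with about 40% or less unmeasured. With half or more unmeasured, crossing a random reference panel against all genes can give better predictions. That holds in masked budding yeast secretory data, but labs get differing results, and it isn't established for fission yeast.

Action: Provisionally draw 80 genes, or 16%, as your panel.

Test: Find a dense map resembling your system. In one copy, hide all pairs that lack a member of a random 16% panel. In another, hide equally many pairs at random. Run your intended imputation on both and correlate the predictions with the hidden values. Repeat with about 30 new draws.

Further help: Add protein interactions and coexpression where available. At this sparsity they can improve performance by roughly a fifth or more, although predictions will still be rough. Keep the hidden pairs out of those features, because databases can contain the answers.

Resolution: Use the panel if it leads consistently, scatter if it trails, and let cost settle a tie.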